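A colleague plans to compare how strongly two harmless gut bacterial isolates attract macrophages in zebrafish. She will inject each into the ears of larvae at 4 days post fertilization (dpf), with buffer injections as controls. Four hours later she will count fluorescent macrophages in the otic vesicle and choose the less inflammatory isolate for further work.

The counting region needs checking before a low score is read as a mild response. With *Mycobacterium marinum* at 4 dpf, macrophages gather around the vesicle, where interior counts miss them. Qualitative observations also indicate poorer entry than at 3 dpf. Where cells gather with her isolates is not established, so she should look for herself.

She should film the ear and its surroundings from one to five hours for both isolates and buffer. If the extra macrophages are inside, her plan can stand.

If many are outside, she can try counting a surrounding band separately and adding it to the interior. The band should cover the excess over buffer controls and be fixed before the isolates are ranked. Because this measure is unvalidated, the ranking should hold at other widths. Alternatively, she could inject at 3 dpf, where interior counts work for *M. marinum*, and recheck cell positions with her bacteria.

She should run the wider imaging first and choose an isolate only once the boundary is settled.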